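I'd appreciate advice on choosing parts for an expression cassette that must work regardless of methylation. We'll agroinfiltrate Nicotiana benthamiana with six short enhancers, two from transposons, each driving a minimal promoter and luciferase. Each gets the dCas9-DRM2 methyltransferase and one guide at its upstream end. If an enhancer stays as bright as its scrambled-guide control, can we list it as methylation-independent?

Your comparison controls one source of the input while leaving another running. When both groups receive enough from the background, they match even if the input is essential. Drug studies face this when blocking production of a lipid signal barely affects cultured cells, possibly because their serum keeps providing it.

For you, that background is the leaf, which may methylate incoming enhancers. Your steadiest part could actually require methylation, and fail wherever it stays unmethylated. Weak DRM2 or a badly placed guide could also produce a flat result.

You could therefore conclude only that this treatment changed nothing. Although evidence is sparse, an element unmoved by DRM2 can dim markedly under targeted demethylation. Before listing any part, challenge it with dCas9-TET1, controlled with dead TET1 and scrambled guides. Give central and end guides their own infiltrations, and accept a null only if bisulfite sequencing shows that methylation changed. For enhancers that seem saturated, test addition in budding yeast, which lacks methylation, remembering that a negative there cannot certify a part for plants.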